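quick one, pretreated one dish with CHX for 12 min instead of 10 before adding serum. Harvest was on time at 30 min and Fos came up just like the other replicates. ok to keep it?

Yes, keep it. Cycloheximide at the usual doses stops translation within a few minutes, so 10 and 12 minutes of pretreatment give effectively the same block. The timing that matters most for Fos is the interval from serum to harvest, and yours was right.

Note the 12 minutes in your records and analyse the dish with the other replicates. Next time, staggering the dishes by a minute or two, in the same order for drug, serum and lysis, makes the timings easier to hit.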